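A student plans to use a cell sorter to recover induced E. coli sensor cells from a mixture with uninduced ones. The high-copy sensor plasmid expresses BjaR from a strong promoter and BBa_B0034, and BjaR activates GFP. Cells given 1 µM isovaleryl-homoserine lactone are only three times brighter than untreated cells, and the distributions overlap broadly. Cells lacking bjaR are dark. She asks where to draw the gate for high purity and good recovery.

Question 1. Can gate placement deliver both goals?

No. With broad overlap, a stricter gate buys purity by discarding induced cells. She needs better separation first. The dark knockout shows that the background depends on BjaR, which is probably abundant enough to activate without ligand. Such excess can also suppress induced fluorescence.

Question 2. What should she change before sorting?

She should replace the bjaR ribosome-binding site with BBa_B0033, nominally a hundredfold weaker, and also try that site with an inefficient start codon. GFP translation should stay strong. Background may fall around tenfold while induced cells become a few times brighter. These sizes depend on the construct, so she should measure the original alongside.

Question 3. What must she check before setting the gate?

The half-maximal concentration, EC50, will probably rise. She should fit dose responses and confirm that 1 µM exceeds EC50 × 19^(1/h), where h is the Hill coefficient. Among passing variants, she should take the best on/off ratio with a measurable baseline, then gate using fresh induced and uninduced controls.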